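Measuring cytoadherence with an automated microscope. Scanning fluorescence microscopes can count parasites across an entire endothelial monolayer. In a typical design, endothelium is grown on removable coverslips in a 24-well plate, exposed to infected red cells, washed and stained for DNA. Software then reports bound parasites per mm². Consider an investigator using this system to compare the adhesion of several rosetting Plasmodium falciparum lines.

Each parasite in the image has had to touch the monolayer, attach and withstand washing. Mature rosetting parasites probably fail at the first step because uninfected cells surround them. Purifying them produces aggregates that also fail to bind, and better imaging cannot recover either loss.

The remedy is to make contact before rosettes develop. Choose cultures with at least 60% rosetting in the previous cycle. Cover the monolayers with unpurified, synchronized rings at 5% parasitemia and 1% hematocrit in endothelial medium lacking heparin. Let them mature overnight into pigmented trophozoites at 37°C in 5% CO₂.

The bonds that form are weak, so avoid plate washers. Lift out each coverslip and suspend it, cells downward, on supports in warm, bicarbonate-free RPMI at pH 7.2. Allow 30 minutes for unbound cells to sink away. Then fix, stain and scan a large, predefined area, because binding is clustered.

Support for this approach comes from few lines, and laboratories disagree. Validate it against a trophozoite start, with binding and nonbinding controls washed alike. Static binding alone does not demonstrate sequestration in vivo.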